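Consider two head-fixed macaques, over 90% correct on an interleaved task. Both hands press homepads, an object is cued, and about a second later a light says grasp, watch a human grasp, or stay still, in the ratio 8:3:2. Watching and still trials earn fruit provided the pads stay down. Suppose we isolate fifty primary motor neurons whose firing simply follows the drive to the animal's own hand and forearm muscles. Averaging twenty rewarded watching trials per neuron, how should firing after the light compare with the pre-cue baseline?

I start with what these neurons report, which is drive to the monkey's own hand and forearm. Seeing a grasp can change their firing only if it changes that drive.

A homepad detects release, so I wonder whether the monkey could press harder or tense its fingers while watching and still be rewarded. It could, but to shift a twenty-trial average appreciably, the contraction would have to be sizeable or recur fairly consistently after the light. These animals are well trained, gain nothing by imitating, and earn fruit by leaving their hands where they are. Quiet resting seems much likelier than systematic tensing, and occasional fidgets would occur in the baseline too.

I also consider that grasping is required on eight of thirteen trials, so the monkey probably prepares to move once the object is cued. However, preparation generally produces little muscle activity, and these cells are defined as following muscle drive. The light chooses the action, without cancelling an earlier go command, and false starts that release a pad are excluded. An aborted twitch might leave a small, brief blip, but hardly a sustained response during the human's grasp.

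I therefore expect firing after the watch light to stay at about the pre-cue baseline, much as on still trials and in contrast to strong modulation during the monkey's own grasp. I would end the analysis window before fruit delivery, and use hand and forearm EMG to confirm that the muscles stayed quiet.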